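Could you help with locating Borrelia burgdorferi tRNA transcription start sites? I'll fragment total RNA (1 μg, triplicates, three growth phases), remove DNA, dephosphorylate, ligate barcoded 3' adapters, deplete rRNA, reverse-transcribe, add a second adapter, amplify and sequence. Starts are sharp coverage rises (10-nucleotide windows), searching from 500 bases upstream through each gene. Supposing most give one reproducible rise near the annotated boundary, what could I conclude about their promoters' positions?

Let's start with why a coverage rise ever marks a start site. The approach was built for mRNAs, many of which keep their original 5' end, or something close to it. It relies on the abundant form of the RNA beginning where polymerase began.

Now we draw a tRNA gene. Polymerase makes a precursor with a 5' leader, RNase P promptly removes that leader, and the mature tRNA persists. Mature molecules probably outnumber precursors by roughly a hundredfold or more. Our library has no step that selects initiating triphosphates, so we expect a large step at the RNase P cut, which is the annotated boundary. Any true start is a faint shoulder upstream. Searching 500 bases doesn't restore the lost leader, and processing will reproduce across all three growth phases.

Could fragmentation or modified bases also mislead us? Reverse transcriptase stops can create steps inside tRNAs, but neither effect readily explains rises consistently at the boundary. Processing predicts exactly that pattern.

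So we would have mapped mature 5' ends, and could conclude almost nothing about promoter positions. We shouldn't place −10 and −35 boxes by counting back from these rises, or call the genes leaderless. Each promoter lies an unknown distance upstream, and some tRNAs may share one with preceding genes. To find them, we should capture 5'-triphosphate RNA before fragmentation or dephosphorylation, using Cappable-seq, or compare 5' adapter ligation with and without RppH treatment. We can then look for promoter motifs upstream of the triphosphate-dependent ends.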